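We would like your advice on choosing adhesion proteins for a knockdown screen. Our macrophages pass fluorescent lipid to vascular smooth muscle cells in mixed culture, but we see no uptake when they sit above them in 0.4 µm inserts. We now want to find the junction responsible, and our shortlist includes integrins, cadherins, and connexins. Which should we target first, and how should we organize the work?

The usual approach takes a negative insert as proof of contact dependence and moves on to junctions. However, the membrane may also retain large vesicles or lipid droplets, so you could spend the screen seeking a junction that transfer does not need. Settle this before ordering reagents.

Incubate labeled, washed macrophages in fresh medium for roughly 24 hours. Pellet the cells gently (300 × g, five minutes), recover all the liquid including floating fat, and make sure no macrophages remain. Without filtering or freezing it, put 500 µL on each well of muscle cells in a 24-well plate. Alongside, run matched inserts, mixed cultures, a final-wash control, and a 0.4 µm filtered portion of that medium. Assess internalized label at 6 and 24 hours.

If unfiltered medium delivers lipid, redirect the screen toward release and uptake. Loss after filtration would make large particles candidates, but this is indirect evidence, so isolate and image them before picking genes. If only mixed cultures work, your adhesion screen is reasonable, starting with the candidates these cells express.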